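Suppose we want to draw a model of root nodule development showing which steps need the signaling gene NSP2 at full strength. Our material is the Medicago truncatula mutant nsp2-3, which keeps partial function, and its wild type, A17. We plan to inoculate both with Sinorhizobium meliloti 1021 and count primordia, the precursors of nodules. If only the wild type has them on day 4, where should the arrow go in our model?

Before drawing it, you need a second bacterium. This mutant starts late with 1021, yet shows no visible early lag with Sinorhizobium medicae WSM419, although its nodules are then short and mostly white at day 18. Your arrow would move with your inoculum. The control won't alert you, because A17 keeps the same schedule with both. So give each strain separately to both genotypes, and compare mutant with wild type within each strain on days 4, 10 and 18. Then build the model, writing beside each defect the strain it appears with.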